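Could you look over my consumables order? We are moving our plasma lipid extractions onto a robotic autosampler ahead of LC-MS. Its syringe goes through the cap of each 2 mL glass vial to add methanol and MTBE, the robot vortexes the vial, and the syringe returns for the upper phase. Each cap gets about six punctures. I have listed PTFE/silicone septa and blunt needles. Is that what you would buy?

I would change both. Repeated piercing fractures the PTFE facing, and vortexing then washes MTBE over the silicone, releasing polysiloxanes that can suppress lipid signals. Order plain PTFE discs with no backing, which can lower those peaks roughly a hundredfold. Pair them with a conical side-port needle (point style 5), because blunt tips can punch out fragments that clog the syringe. The discs do not reseal, so keep waiting vials near 4°C and process them promptly. The benefit may vary with your setup, so compare closures using fully pierced and vortexed blanks.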